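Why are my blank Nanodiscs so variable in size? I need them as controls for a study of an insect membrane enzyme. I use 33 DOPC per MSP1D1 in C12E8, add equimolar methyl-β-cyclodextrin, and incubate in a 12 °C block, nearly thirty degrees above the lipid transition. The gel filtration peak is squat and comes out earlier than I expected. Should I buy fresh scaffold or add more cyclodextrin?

Squat, early peaks arise when lipid and scaffold end up in a mixture of larger, irregular particles. Cyclodextrin withdraws detergent very quickly, and the likely trouble is that lipid exchange at 12 °C cannot keep pace. Being above the phase transition does not prevent this.

Change the temperature before buying anything. Put a fresh mixture in a 30 °C bath for 5 minutes, add the same equimolar dose in one shot, and mix straight away. Leave it there for 10 minutes if it is around 100 µl, or 15 minutes for a millilitre. Then cool it, spin at 100,000 × g for 20 minutes at 4 °C, and run the column cold without detergent. Overlay the 280 nm trace on your old one at equal loading. You are looking for a taller, tighter, slightly later peak.

Extra cyclodextrin can pull out lipid, a lengthy room-temperature incubation offers no advantage, and 40 °C adds little. Before treating your enzyme the same way, check that an aliquot stays active after the warming.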